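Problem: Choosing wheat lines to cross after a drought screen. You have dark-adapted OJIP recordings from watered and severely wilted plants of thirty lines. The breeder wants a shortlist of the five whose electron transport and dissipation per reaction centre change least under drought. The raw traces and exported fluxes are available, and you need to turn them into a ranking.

Check first: Drought-to-control ratios can carry a bias into your shortlist. The exported fluxes assume that photosystem II units exchange no excitation. Exchange slows the early rise and makes fluxes read low. Because wilting can reduce this connectivity severalfold, controls may be underestimated most, and a line whose electron transport really fell can look stable.

Remedy: Work through every trace before ranking.

1. Extract F50, F100 and F300 (times in µs), FJ (2 ms) and the maximum Fm. Confirm that the exported fluxes use F50 as their origin.
2. Compute VJ = (FJ − F50)/(Fm − F50) and W = (F100 − F50)/(FJ − F50).
3. Compute WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
4. Find C = (WE − W)/[VJ × W × (1 − WE)], inspecting traces with negative or extreme results.
5. Multiply that plant's fluxes by 1 + C.
6. Test the drought effects and rank the lines both with and without this factor.

Decision: Lines that make both shortlists are the safer choices. Flag the others as depending on the connectivity model, which remains debated. Before crossing them, see which ranking fits chlorophyll content and CO₂ gain per absorbed photon.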